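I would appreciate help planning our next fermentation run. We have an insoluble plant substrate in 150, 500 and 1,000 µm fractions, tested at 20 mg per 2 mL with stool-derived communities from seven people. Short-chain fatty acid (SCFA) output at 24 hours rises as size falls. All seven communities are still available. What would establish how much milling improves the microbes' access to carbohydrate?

Your next run should measure what particles do when they offer no carbohydrate at all. Glass beads alone can give a modest SCFA increase that grows as they get finer. Even 24 hours in 5% glucose need not erase it, so your trend may overstate improved access.

Buy beads in your three sizes, wash them and weigh out 0, 20, 100 and 500 mg per tube. Above all, feed these cultures, or low production will hide any response. Run one complete series in 5% glucose and another at a concentration that roughly reproduces your substrate's yield.

Inoculate at 1% from overnight cultures of all seven communities, alongside fresh substrate tubes, and incubate anaerobically for 24 hours at 37°C. Fit SCFA ~ bead size + bead mass + (1 | donor). Compare bead and substrate size effects at similar surface area, treating the comparison as approximate. Check for alkali leaching with sterile and inoculated pH readings and a second material.

The matching and leaching precautions are unvalidated, and results differ among labs, so rely on the effect you measure yourself.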